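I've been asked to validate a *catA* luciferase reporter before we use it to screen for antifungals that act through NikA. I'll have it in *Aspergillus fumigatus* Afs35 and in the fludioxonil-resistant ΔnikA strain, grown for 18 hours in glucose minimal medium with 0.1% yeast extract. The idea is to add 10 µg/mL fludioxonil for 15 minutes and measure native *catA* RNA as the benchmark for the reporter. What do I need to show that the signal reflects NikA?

The *catA* signal comes from SakA activation, which fludioxonil at 10 µg/mL can partly achieve without NikA, for reasons still unsettled. So my resistant mutant will respond, and I could reject a faithful reporter. At 0.1 and 1 µg/mL, wild type induces *catA* and ΔnikA doesn't. I need both strains at vehicle, 0.1, 1 and 10 µg/mL, each compared with its own vehicle, plus later samples in case the mutant is just slow. I'll judge the reporter's NikA dependence at the lower doses, provided it lights up in wild type there.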